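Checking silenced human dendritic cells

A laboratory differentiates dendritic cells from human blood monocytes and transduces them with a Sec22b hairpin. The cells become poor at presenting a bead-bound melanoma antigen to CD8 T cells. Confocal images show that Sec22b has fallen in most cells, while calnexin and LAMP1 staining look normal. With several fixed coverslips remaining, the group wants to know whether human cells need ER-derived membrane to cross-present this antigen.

Normal ER and lysosome staining can conceal near-total loss of storage endosomes after Sec22b silencing. These carry syntaxin 6 and insulin-regulated aminopeptidase (IRAP), whose absence alone hastens phagosome maturation and weakens cross-presentation. Before crediting ER delivery, co-stain the remaining coverslips for Sec22b and both proteins. Image silenced and non-targeting cells at identical, unsaturated settings, then plot each marker's mean intensity against Sec22b, cell by cell. If both decline with Sec22b, the defect has a competing explanation. The evidence comes from one hairpin in mouse cells, without rescue, so human cells need their own check.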